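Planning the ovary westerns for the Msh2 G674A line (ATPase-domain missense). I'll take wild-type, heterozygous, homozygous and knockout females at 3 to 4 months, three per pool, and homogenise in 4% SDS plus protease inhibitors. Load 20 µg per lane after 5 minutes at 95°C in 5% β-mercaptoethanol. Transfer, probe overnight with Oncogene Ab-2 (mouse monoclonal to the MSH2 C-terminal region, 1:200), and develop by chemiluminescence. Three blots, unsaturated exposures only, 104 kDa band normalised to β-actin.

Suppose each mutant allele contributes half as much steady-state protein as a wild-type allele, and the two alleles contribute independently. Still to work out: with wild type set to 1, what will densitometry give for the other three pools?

With wild type set to 1, each normal allele contributes 0.5 and each mutant allele contributes 0.25. Independent contributions add, so the heterozygote has 0.5 + 0.25 = 0.75 and the homozygote has 0.25 + 0.25 = 0.5. The knockout makes no full-length MSH2.

For the bands to follow those amounts, Ab-2 must bind both forms about equally. Could G674A weaken binding? After hot SDS and reduction, the antibody is recognising a short stretch of unfolded sequence, so any effect on the native fold is irrelevant. That stretch would have to include residue 674 and be sensitive to one added methyl group. The substitution lies roughly 260 residues from the C-terminus, so even with a broadly defined C-terminal region, an overlap is unlikely and gives me no reason to adjust the prediction.

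Extraction in 4% SDS should recover both forms alike, and unsaturated exposures should keep signal roughly proportional to protein. I'll subtract local background, divide each 104 kDa band by its β-actin band, scale to wild type on the same blot, and average the three blots. Their scatter will reflect technical variation, since they use the same pools. The knockout lane will confirm the band's identity.

Densitometry should give about 0.75 for the heterozygous pool, 0.5 for the homozygous pool and 0, meaning background only, for the knockout.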